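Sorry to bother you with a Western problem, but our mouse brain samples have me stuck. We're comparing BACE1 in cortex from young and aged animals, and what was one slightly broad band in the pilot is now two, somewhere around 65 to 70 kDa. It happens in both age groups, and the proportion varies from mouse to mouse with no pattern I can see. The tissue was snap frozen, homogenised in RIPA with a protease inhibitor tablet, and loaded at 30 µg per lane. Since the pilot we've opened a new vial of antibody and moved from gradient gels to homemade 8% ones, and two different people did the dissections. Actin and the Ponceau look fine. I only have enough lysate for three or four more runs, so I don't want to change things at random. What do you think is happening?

My best bet is that your 8% gels are resolving two forms of BACE1 that ran together in the pilot. Immature and mature glycosylated BACE1 run at about this size, and your original band was already broad. The next candidates are a cross-reacting band from the new antibody vial, then differences in dissection or time to freezing.

Before using any lysate, check the band ratios against who dissected each mouse, and compare the antibody lot numbers.

Then take two samples with different ratios and run 30 µg each untreated, with Endo H and with PNGase F, incubating the untreated controls alongside. If these are glycoforms, PNGase F should collapse them into one band near 50 kDa, while Endo H should mainly shift the lower, immature one. In that case, quantify both together as total BACE1, and report the ratio separately if useful.

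If a band stays put, suspect the antibody. Reprobe that membrane, after stripping, with the old vial or a knockout-validated antibody against another epitope. Knockout brain lysate, if you can borrow some, is the firmest check.

If the ratio follows the dissector, standardise the cortical boundaries and time to freezing, and include dissector in your analysis. Try the digests on spare mouse brain first to save your remaining runs.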